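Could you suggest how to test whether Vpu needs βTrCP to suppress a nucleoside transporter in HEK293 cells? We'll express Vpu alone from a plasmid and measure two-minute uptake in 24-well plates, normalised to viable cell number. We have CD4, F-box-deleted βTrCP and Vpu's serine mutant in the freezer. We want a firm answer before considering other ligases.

Cell loss could mimic reduced uptake, but you already correct for viable cells.

Since you want to be able to eliminate a candidate, you need a method whose negative means something. Competing against a protein that is still present may block only some of its activities, however good the control looks.

Your freezer invites that error. F-box-deleted βTrCP can rescue one Vpu target and fail on another dependent one across the tested dose range, for reasons still unknown. CD4 recovering without uptake recovering could thus send you after the wrong ligase.

Instead, remove both βTrCP paralogs by CRISPR and confirm every allele by sequencing. Make separate stable add-backs, giving βTrCP2 priority because Vpu mainly uses it against CD4 and tetherin. Calculate uptake without Vpu over uptake with Vpu in each line, keeping CD4 as the dependent control. A requirement should show as a ratio near one in the knockout that climbs again on restoration.

Include the serine mutant, which cannot recruit βTrCP, in all lines. Wild type should lose its advantage in the knockout. If it doesn't, consider the mutant's possible loss of AP-1 and AP-2 binding before blaming your editing.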